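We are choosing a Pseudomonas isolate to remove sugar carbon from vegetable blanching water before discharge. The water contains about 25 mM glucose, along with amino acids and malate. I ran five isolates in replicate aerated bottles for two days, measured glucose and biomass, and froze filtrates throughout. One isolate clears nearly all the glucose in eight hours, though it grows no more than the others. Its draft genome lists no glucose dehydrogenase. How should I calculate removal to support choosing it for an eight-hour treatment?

Thaw the filtrates before choosing. Your fastest isolate may be turning glucose into gluconate, in which case you would discharge most of the carbon you thought you had removed. An absent annotation offers no assurance. Burkholderia lacking one can temporarily leave roughly 30–90% of their glucose as gluconate. That range has a narrow basis and may not carry over to your isolates, so test them directly.

1. Measure glucose and gluconate enzymatically in untreated water and each filtrate, and check for 2-ketogluconate, which some pseudomonads release. Include closely spaced times around glucose depletion, since gluconate may be gone by day two.
2. Add the three concentrations in mM to obtain S. Sugar carbon consumed is 6 × [S(0) − S(t)] mmol/L.
3. Plot the compounds and S alongside growth. Select the isolate and treatment time by the fall in S, allowing for variation among bottles.
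4. Check biomass against carbon use, including malate and amino acids. Other secreted products may remain, so confirm overall removal by measuring dissolved organic carbon.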